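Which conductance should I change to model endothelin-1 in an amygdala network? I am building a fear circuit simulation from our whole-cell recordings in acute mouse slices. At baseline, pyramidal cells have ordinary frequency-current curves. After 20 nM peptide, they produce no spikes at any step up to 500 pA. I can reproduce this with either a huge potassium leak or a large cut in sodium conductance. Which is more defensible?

Neither can be justified from those traces. At 1 nM and above, endothelin-1 constricts vessels in amygdala slices, recordings destabilize and spikes disappear. You could be fitting a conductance to tissue movement or injury.

Collect new curves at about 200 pM (100 µL of 100 nM per 50 mL of bath). That limit is approximate, so verify that a nearby large vessel keeps its width and series resistance stays within 15% for 30 minutes, lowering the dose otherwise. Fit your model to the partial reduction in firing you should then see.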